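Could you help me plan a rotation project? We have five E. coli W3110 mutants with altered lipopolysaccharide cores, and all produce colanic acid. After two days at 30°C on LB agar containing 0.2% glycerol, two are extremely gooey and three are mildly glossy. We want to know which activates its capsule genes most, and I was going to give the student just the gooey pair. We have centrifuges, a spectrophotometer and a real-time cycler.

Give the student all five, plus the parent. Gooeyness can depend mostly on how much polymer leaves the cell surface, so a mildly glossy mutant could be your strongest expresser by a wide margin. The plates cannot settle it.

1. Grow replicate cultures in LB with 0.2% glycerol at 30°C, since temperature and carbon supply affect capsule behavior. Sample during exponential growth and at 24 hours, as the order may change.

2. Before any harvest, centrifuge 1 ml for 10 minutes at 3,300 × g. Divide mid-depth turbidity by its value before spinning. Persistent cloudiness suggests cells with anchored capsule, which you would lose by decanting. Rule out viscous medium by confirming that they still resist after dilution and that added wild-type cells pellet normally.

3. Extract RNA, using whole culture throughout if any strain pellets badly. Measure wza by RT-qPCR, along with rprA as another Rcs target. Calculate ΔCt = Ct(target) − Ct(16S rRNA), then subtract the parent's ΔCt to obtain ΔΔCt. With primer efficiencies near 100%, relative expression is 2^(−ΔΔCt). The wza values provide your ranking.

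4. For total polymer, boil whole culture for 15 minutes, clarify, digest nucleic acids and protein, and dialyze. Quantify fucose against standards using the sulfuric acid and cysteine reaction near 400 nm.

5. For released polymer, centrifuge an unboiled portion of the same culture for 30 minutes at 15,000 × g. Process only the clear upper zone in the same way. Do not filter, because 0.45 µm membranes can retain even free polymer. Divide this fucose value by the total to get the shed fraction. The rest is cell-associated.

6. Delete wcaJ or rcsB and verify that both the slime and any pelleting resistance disappear.

Avoid treating a drier colony as proof of higher activation. Support for that pattern comes from very few strains, broth may differ from agar, and activation has not been shown to cause anchoring. Steps 3 to 5 will show how your own mutants behave.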